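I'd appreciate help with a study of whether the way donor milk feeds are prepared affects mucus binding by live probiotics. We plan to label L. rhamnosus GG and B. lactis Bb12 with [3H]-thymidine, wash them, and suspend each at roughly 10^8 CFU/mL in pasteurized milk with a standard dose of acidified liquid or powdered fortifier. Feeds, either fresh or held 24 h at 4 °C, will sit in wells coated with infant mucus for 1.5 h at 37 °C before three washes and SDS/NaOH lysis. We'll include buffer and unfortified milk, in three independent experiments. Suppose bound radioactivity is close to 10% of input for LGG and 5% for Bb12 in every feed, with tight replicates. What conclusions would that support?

Tritium reports bound cells whether they are alive or dead, so the first question is whether the stored feeds would still contain mostly live bacteria. For the counts to mislead you, a large share would have to die within a day in the refrigerator. That is very unlikely for these strains. Both are acid tolerant and survive for weeks in chilled yogurt at around pH 4.5, and milk with a standard dose of acidified fortifier is no harsher. Cold also slows acid injury, and the fresh feeds, which had no storage at all, give the same binding.

With tight replicates over three experiments, the result would support concluding that neither the choice of fortifier nor 24 hours at 4 °C appreciably changes binding of these live probiotics to infant mucus in vitro. Matching values in unfortified milk would mean that fortification itself has no detectable effect, and the buffer wells will show any effect of milk. LGG binds about twice as well as Bb12, and on this measure the preparations are interchangeable.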